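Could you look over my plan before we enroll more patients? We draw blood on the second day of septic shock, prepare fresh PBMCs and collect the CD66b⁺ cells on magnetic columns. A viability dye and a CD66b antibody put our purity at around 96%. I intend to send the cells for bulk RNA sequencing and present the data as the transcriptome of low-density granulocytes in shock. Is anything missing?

Yes, you need CD14 staining. In sepsis, these beads can collect CD66b-low CD14⁺CD15⁻ monocytic cells alongside CD66b-high granulocytes. Both count toward your 96%, so monocytic transcripts could be credited to neutrophils.

Stain every preparation before and after selection. Plot CD66b against CD14 on live singlets, keeping monocytes inside the scatter gate and setting positivity with fluorescence-minus-one controls. How common the mixture is remains uncertain, so record both shares for each patient. For a granulocyte transcriptome, sort CD66b-high CD14⁻ cells. Otherwise, describe the material as CD66b⁺ cells enriched from PBMCs and give its composition.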